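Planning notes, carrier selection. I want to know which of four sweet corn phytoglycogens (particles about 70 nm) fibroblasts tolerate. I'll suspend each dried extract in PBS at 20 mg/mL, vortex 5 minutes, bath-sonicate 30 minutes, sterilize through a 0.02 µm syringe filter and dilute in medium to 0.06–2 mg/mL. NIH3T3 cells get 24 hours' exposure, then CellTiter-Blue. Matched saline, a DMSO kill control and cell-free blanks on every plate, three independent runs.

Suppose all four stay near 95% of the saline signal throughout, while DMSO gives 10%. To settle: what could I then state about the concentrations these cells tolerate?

Let's ask what actually differs between our treated wells and the saline wells. It should be phytoglycogen, but we weigh that before filtering, and 0.02 µm is 20 nm. Our particles are about 70 nm, three and a half times the pore size. Each is a covalently branched molecule, so vortexing and bath sonication separate clumps without making the particles small enough to pass. They are somewhat soft, but we need nearly complete passage for the doses to hold, and we should expect most to be retained, probably clogging the filter.

Would that loss cancel across the four extracts? Even equal losses would invalidate the absolute doses, and what passes depends on each extract's content of fragments and soluble impurities. Our controls won't reveal this: DMSO shows that the assay detects killing, and the blanks check background signal.

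So 95% is what we'd expect from comparing saline with something close to saline. We could say that the filtrates left metabolic activity essentially unchanged over 24 hours, but we couldn't state any tolerated phytoglycogen concentration or rank the carriers. We should repeat with a 0.22 µm low-binding filter, measure glucan before and after filtration for each extract, and dose by the recovered concentration.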